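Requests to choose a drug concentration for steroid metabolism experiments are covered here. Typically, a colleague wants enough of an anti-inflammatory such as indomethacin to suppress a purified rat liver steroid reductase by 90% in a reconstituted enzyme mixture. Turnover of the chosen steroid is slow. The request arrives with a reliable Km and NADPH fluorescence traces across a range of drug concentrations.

1. Examine the enzyme-free traces before calculating a dose. Strong inhibition is where fluorescence is weakest, whatever the quality of the Km. The drug dims NADPH while suppressing turnover, so blanks can decline faster than reactions and mimic complete blockade.
2. Reject negative net rates. Drug-matched NADPH standards only alter their scale.
3. Unless reactions clearly outrun blanks throughout, repeat the series for product analysis. Use triplicates, solvent controls and the intended substrate concentration, because potency can depend on it.
4. Establish that one product accumulates linearly, then end all incubations after the same interval with cold acetonitrile. This makes yield proportional to rate.
5. Add internal standard to track recovery, extract, derivatise and measure by GC-MS against authentic product. Blanks should be empty, which is why low residual activity becomes measurable.
6. Fit percent activity = 100/[1 + ([I]/IC50)^h] and calculate IC90 = IC50 × 9^(1/h). Errors in either the midpoint or the slope h carry into the dose.
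7. Verify that dose by product measurement in the mixture, because evidence across enzymes and drugs is limited.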